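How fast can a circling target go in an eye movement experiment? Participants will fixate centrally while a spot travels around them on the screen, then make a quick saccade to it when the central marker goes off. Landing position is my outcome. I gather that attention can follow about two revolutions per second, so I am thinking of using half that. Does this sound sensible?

Go slower, because the tracking limit is no guide to landing accuracy. People's saccades end inside the orbit, increasingly so with speed. On a 12° radius, they lose roughly a quarter of their amplitude at just 0.5 rev/s and nearly half at 2 rev/s.

The shortfall seems to depend on speed along the path, so your best bet for radii of 4–12° is a cap near 20°/s. Divide that by 2π times the radius to get revolutions per second, which gives about 0.4 at 8°. Expect a gain, meaning amplitude over radius, near 0.85.

Try speeds around the cap on your smallest and largest orbits, once with equal linear speeds and once with equal revolution rates. One cap will do if gains are acceptable and agree at equal linear speed. If not, set one per orbit.

Mix in motionless targets as each person's baseline, and remove the spot when the saccade starts to limit adaptation. Don't reject short saccades, as that conceals the loss. Finally, the cap only looks after amplitude, so give angular lag and scatter their own analysis.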